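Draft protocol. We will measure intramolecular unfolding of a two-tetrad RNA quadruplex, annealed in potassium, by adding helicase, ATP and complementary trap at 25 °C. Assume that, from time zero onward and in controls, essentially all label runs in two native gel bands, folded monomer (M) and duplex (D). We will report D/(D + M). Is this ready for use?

Comments. The calculation traces all product to one reactant, which would inflate the result if another reservoir also supplied it. In trapping assays that reservoir can be a slow-running intermolecular quadruplex, capable of yielding the entire duplex signal while the monomer remains folded.

Such a reservoir would have to hold an appreciable share of the label. Here M and D make up the whole lane throughout, so each gain in duplex is a loss of monomer. The formula is adequate, and the protocol can proceed.

1. Collect replicate time courses with helicase and with trap alone.
2. Calculate D/(D + M) for each lane.
3. Compare the curves and report the apparent unfolding rate.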